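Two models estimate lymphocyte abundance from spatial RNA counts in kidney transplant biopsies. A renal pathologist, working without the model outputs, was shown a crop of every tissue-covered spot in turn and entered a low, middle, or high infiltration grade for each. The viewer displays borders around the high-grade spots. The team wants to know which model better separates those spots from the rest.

Start with how a spot acquires a negative label. With freehand annotation, it becomes negative whenever nobody draws around it. Suppose a fraction f of these negatives are really infiltrated.

AUROC is the probability that a labeled positive outranks a labeled negative, with ties counting half. A perfect detector always beats true negatives, but wins only about half its comparisons with hidden positives. Therefore:

AUROC ≈ (1 − f) × 1 + f × 0.5 = 1 − f/2.

A model that overlooks the same infiltrates as the annotator escapes this penalty. That is why freehand labels need a blinded review of disagreements, with annotated and random controls.

Here, however, each spot received its own independent grade, and the borders merely display those grades. No spot became negative by default, so the contribution to f from skipped regions is zero. Ordinary grading error remains possible, but an omission audit is unnecessary.

Label high grades positive and the others negative. Calculate AUROC and average precision for both models on identical spots, and compare the paired scores across biopsies.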